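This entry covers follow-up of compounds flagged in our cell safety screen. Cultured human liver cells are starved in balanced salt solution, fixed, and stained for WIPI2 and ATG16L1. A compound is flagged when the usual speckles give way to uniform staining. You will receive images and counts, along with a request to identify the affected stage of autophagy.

1. Record only "no detectable puncta" for now. Proteins can look cytosolic while accumulating on membranes too small to see, so staining may suggest too early a block.
2. Prepare fed, starved vehicle and starved compound dishes at the screen's dose and timing, so that blots and images are comparable.
3. Homogenize in cold sucrose buffer, omitting detergent to preserve membranes. Clear debris, reserve lysate, and centrifuge for 20 minutes at 137,000 × g.
4. Probe lysate, supernatant and pellet for WIPI2, ATG16L1 and ATG12–ATG5. Calnexin and GAPDH check separation.
5. Divide each treated pellet's target/calnexin ratio by the vehicle ratio to correct for recovery.
6. Measure LC3-II, a lipidated mammalian ATG8, early and with and without bafilomycin A1, because turnover also lowers it.
7. Read both results together. Pellet depletion with stable totals supports defective recruitment or retention. Retention with reduced LC3-II suggests arrest after binding, at or before lipidation. If both persist, suspect defective assembly that spares lipidation.
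8. Check retained proteins by flotation, because aggregates sediment too. Pelleting never establishes phagophore localization.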